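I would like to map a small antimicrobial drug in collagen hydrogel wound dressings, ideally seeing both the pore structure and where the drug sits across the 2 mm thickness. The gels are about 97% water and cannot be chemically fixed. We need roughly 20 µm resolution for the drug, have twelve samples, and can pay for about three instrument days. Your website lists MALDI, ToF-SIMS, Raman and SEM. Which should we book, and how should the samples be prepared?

I would book MALDI for the drug, plus a few hours of SEM for the pores. MALDI can reach 20 µm, covers the full thickness easily and identifies the drug by mass. First send us the drug and a spare loaded gel for a short test, because ionisation and loading will decide whether that resolution is achievable.

Preparation matters most, since ice growth both creates false pores and moves the drug. Cut strips about 2 mm wide through the full thickness, mark the wound face, and plunge them into isopentane cooled with liquid nitrogen. Don't wash them or use sucrose or OCT. Attach each strip to the chuck with a little ice and cut cross sections 15 to 20 µm thick at about −25 °C. Transfer them to cold ITO slides and freeze-dry them without thawing, using conductive adhesive tape to hold them. We would then sublime the matrix, probably DHB or CHCA depending on the test, to avoid wetting the section.

For SEM, fracture a neighbouring frozen strip, freeze-dry it and sputter coat it. Even fast freezing leaves ice artefacts in a gel this thick, so treat those pore sizes as comparative. For true hydrated structure, confocal reflectance or second harmonic imaging of an unfrozen piece is better, if you can get access.

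Allow half a day for testing, two days for MALDI and half a day for SEM on representative samples. A 2 by 1 mm area is only 5,000 pixels, so triplicate sections of all twelve should fit. Include a drug-free gel and a uniformly loaded one, which will reveal interfering peaks and redistribution during preparation.

Switch to Raman if the drug ionises poorly but has distinctive bands and is highly loaded, roughly tens of millimolar or present as crystals. It can map a freshly cut, hydrated face, avoiding freezing altogether. I would choose ToF-SIMS only for a silver-based agent or if you needed much finer resolution.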